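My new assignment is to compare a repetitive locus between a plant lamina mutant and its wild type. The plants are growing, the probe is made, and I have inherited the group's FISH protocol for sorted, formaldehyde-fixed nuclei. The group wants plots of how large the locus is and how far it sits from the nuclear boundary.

A rushed comparison could report a missing locus, or measure only the least altered nuclei, because routine fixation can extinguish signal in the mutant alone. High copy number is no guarantee. I will begin with 0.1% formaldehyde and run 0.3% and 1% beside it, treating both genotypes identically. After tallying intact nuclei with signal, however faint, I will take one concentration that keeps morphology sound and detection high and comparable in both. Those rates will accompany my plots. Since 0.1% has only narrow support, from Marchantia, I cannot skip this check.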